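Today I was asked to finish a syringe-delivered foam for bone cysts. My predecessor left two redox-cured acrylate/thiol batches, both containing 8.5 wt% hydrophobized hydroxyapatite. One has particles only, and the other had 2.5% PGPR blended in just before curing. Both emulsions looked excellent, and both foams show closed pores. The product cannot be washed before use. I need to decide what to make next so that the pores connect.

More PGPR is tempting, but it would all stay in the implant, shrink the pores and cost some viability. The existing dose probably arrived too late to get through finished particle shells. Moving it to the very beginning risks losing the emulsion altogether. I should try the point in between before changing any amounts.

I will disperse the particles and initiator in monomer alone. In another vial, I will thin the PGPR with its own weight of thiol, deducted from the main charge. The aqueous phase, 1% w/v calcium chloride at about 68% of total volume, gets split three ways. Two portions go in first, then the PGPR, then the third, so that fresh droplet surface forms with surfactant present. Each portion gets 25-second bursts of hand shaking, because our centrifugal mixer may not emulsify a particle-laden batch.

This has not worked uniformly across labs, and the mechanism is unproven. I will make premixed and added-last controls at the same dose, inspect fracture faces for windows, and seed cells on unwashed pieces.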